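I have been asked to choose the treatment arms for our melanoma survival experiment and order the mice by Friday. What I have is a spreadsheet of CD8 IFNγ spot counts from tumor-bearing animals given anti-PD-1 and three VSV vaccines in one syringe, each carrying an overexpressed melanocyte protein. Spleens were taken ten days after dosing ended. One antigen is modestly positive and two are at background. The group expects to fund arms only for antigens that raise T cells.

My arm list depends on those two negatives being real, and I cannot tell yet. Responses to self proteins can expand between days 10 and 30, just when I would expect antiviral contraction, and a one-third dose can leave them undetectable early.

Friday's order should therefore cover another immunization, harvested around day 30 after dosing, beside irrelevant-antigen vector mice with matching total dose and anti-PD-1. Antigens beating those controls earn arms, while negatives get an individual full-dose retest. The delay is poorly established across models, so I will include day 10 mice to check it here.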